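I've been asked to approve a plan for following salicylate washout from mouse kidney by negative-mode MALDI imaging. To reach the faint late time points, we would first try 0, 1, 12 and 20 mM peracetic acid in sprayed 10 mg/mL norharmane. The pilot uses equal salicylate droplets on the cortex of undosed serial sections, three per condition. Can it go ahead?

Differences in drug uptake between mice won't confuse the pilot, since every section gets the same droplets. What bothers me is hunting for an optimum with nothing between a light push and a hard one. Harm can overtake benefit as drive increases, leaving the best setting unsampled. I remember that microbes engineered to turn acid into alcohol can yield more with a slower enzyme, possibly because less toxic intermediate builds up.

Our push is the oxidant, and its cost is probably poorer crystallization. Salicylate gains appreciably only around 5 mM, where crystals are small and uniform. At 1 mM it barely responds, and 10 mM already does worse than none. We would settle for plain matrix and perhaps lose our last time points.

I'll rewrite the series as 0, 2, 3.5, 5 and 7 mM, using 1 mM salicylate droplets. For each, I'll compare mean intensity at m/z 137.02 with the control and look at the crystals on the tissue under polarized light. I want a fine, even coat and an improvement that clears the scatter, and I'll break any tie downward.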